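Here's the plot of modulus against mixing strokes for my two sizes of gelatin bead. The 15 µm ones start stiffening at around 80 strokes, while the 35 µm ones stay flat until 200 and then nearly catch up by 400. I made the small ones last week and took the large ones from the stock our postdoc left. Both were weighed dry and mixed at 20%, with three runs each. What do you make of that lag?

Going by your numbers, the lag could be slower hydration, but you can't yet put it down to size, because your large beads also differ in age, maker and probably drying. Nearly catching up suggests that they can form much the same gel and just take longer to start.

1. Size is probably part of it, and could be all of it. Beads must swell enough to crowd and stick together, and larger ones swell more slowly and offer less surface. Your onset ratio of 2.5 is close to the diameter ratio of 2.3, whereas pure diffusion would give about 5.4, though two sizes can't establish a mechanism.
2. Drying and storage could matter too. High vacuum, even without heat, can leave beads slow to wet, so early strokes do little, and old gelatin can become slightly crosslinked. Powder that looks dry can also hold 10 to 15% water, so your two 20% mixes may differ. Correct the weights by drying spare samples at 105 °C. Two or three days over saturated potassium carbonate (43% humidity) will even out moisture, but may not restore wetting.
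3. Leftover oil could be delaying wetting. If the old beads float or repel a drop of water, rinse them in acetone and air dry them, though vacuum drying alone can also make a drop linger.

The quickest check is to rest each powder in its water for an hour and then mix at a fixed stroke rate, keeping trapped air the same. If the gap shrinks, hydration is the limit. If it stays, the large beads probably need more mechanical work. Also warm a pinch of each in water at 40 °C, where uncrosslinked beads should dissolve, and look up how the postdoc dried theirs. If it was under vacuum, keep the hour's rest for both sizes.

The deciding experiment is to get both sizes from one fresh batch by sieving, or make them side by side at two stirring speeds. Air dry them together for 24 hours at 25 °C and about 25% humidity. If the lag persists, it's size, and if fresh large beads start much earlier, it was the stock's history. Use three independent batches before reporting it, since three runs from one jar only show how repeatable your mixing is.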